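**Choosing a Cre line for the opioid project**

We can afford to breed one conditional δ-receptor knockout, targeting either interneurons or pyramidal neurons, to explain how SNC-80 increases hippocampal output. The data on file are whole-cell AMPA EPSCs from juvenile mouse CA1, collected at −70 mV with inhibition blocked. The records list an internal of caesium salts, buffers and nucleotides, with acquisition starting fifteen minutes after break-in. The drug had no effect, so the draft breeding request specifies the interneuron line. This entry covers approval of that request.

The listed internal lacks spermine, and the first fifteen minutes went unrecorded. Polyamine loss could have doubled the EPSCs unseen, concealing a pyramidal-cell effect and sending us towards the wrong mouse.

1. **Repeat with 100 µM pipette spermine before ordering.** δ agonists seem to relieve polyamine block of calcium-permeable AMPA receptors, so that block must be preserved.
2. **Track amplitude from the outset.** Divide the mean at 10–15 minutes by the initial 30-second mean, because a ratio well above one exposes likely washout.
3. **Give 1 µM SNC-80 for 10–20 minutes under GABA-A and NMDA blockade.** This isolates AMPA currents from disinhibition. Use unpotentiated inputs to leave room for growth.
4. **Interleave spermine-free controls.** Published findings conflict, so the dependence needs checking here.
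5. **Choose from the new data.** Enhancement prevented by 0.5 mM pipette GDP-βS implicates postsynaptic signalling and favours the pyramidal line. A continued null, with field enhancement abolished by GABA-A blockade, favours interneurons.
6. **Assess any µ project separately.** Direct µ enhancement remains unsettled, so test with and without GABA-A blockade.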